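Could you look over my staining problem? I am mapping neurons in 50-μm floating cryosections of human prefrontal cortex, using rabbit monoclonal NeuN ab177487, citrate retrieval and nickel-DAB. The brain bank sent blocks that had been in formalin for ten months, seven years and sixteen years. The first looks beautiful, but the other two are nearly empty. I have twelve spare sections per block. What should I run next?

Most people would add more primary, but ab177487 can fail after about five years in formalin. Switch to mouse monoclonal Abcam ab104224, which can label cortex stored for two decades. Its performance in old tissue is what matters, and clonality will not predict that.

Keep your retrieval, incubate at 1:5,000 for 18 hours at room temperature, and use an anti-mouse secondary. Results vary between laboratories, so pilot your newest and oldest blocks with equal development times. Confirm neurons with cresyl violet. Both stains can fade, so compare intensities only at similar fixation durations.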